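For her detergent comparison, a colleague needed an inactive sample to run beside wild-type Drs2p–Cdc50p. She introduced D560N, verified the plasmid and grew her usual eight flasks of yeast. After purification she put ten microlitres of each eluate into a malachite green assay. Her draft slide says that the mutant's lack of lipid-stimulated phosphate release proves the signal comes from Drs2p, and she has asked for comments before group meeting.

The slide assumes that both eluates contain similar amounts of complex. D560N can drastically cut production of Drs2p and Cdc50p together, taking any associated ATPase contaminant down with them. She should blot both subunits in eluates representing equal culture volumes, alongside wild-type dilutions, because the size of this loss is not well established. She should then repeat the assay with E342Q, which blocks dephosphorylation while preserving normal recovery of the pair. Losing the stimulated signal with the full amount of complex present would support her claim.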